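Dear student,

A hurried microscopist would take a brighter yeast nucleus to mean more trimming of broken DNA, since the stained protein, RPA, coats trimmed ends. But RPA also forms unexplained clumps, even where trimming is impossible, and background subtraction leaves them in. A reading that gathers several contributions flatters whichever one we name it for.

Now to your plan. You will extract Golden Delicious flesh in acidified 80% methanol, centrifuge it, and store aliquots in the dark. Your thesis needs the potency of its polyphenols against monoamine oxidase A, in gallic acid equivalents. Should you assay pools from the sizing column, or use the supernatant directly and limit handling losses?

Testing the supernatant is like summing the whole nucleus. Polyphenols supply the signal you want, and your clumps are thaumatin-like protein, which remains in clarified apple extracts. Its isolated fraction inhibits your enzyme, and no buffer blank will remove that effect. You would risk reporting it as polyphenol activity.

So take the column, since you cannot mask part of a solution as you might an image. Load 1 mL onto 120 mL of Superdex 75 and save the protein near 0.6 column volumes. Collect polyphenols around 0.9 and 1.3 volumes. Release the last pool with 1 mL of 1 M NaOH and neutralise it promptly. A Coomassie gel should show a band near 33 kDa in the supernatant and none in these pools. Then remeasure their phenolics and assay every fraction alongside the supernatant.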